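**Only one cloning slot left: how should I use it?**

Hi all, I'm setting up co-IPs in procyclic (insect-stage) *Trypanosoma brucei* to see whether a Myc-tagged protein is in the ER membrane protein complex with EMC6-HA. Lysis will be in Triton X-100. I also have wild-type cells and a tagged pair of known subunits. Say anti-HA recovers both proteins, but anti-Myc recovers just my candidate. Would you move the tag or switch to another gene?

**Accepted answer**

I'd do neither yet. Bona fide subunits of this complex often give exactly that pattern, with either tag, so the failed direction can't disqualify yours.

Dissolve crude membranes in 1.5% digitonin and run your candidate beside EMC6 on a 4–12% native gel, which leaves the complex together. Probe wild-type lanes with both antibodies and ignore matching bands, because anti-HA background can pass for a complex. If your candidate doesn't show, try a series of lower detergent concentrations before cloning anything.

Labs have had mixed outcomes, so check your known pair by native blot and both IPs from a single extract. Include a bait-free IP and blot something unrelated. If they run together but precipitate one way, forget reciprocity. If they work both ways, knock down a known subunit. Your candidate losing its native band while surviving on a denaturing blot would support membership.

Given repeatable co-migration and a specific anti-HA pull-down, count it as a subunit and save the cloning slot.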